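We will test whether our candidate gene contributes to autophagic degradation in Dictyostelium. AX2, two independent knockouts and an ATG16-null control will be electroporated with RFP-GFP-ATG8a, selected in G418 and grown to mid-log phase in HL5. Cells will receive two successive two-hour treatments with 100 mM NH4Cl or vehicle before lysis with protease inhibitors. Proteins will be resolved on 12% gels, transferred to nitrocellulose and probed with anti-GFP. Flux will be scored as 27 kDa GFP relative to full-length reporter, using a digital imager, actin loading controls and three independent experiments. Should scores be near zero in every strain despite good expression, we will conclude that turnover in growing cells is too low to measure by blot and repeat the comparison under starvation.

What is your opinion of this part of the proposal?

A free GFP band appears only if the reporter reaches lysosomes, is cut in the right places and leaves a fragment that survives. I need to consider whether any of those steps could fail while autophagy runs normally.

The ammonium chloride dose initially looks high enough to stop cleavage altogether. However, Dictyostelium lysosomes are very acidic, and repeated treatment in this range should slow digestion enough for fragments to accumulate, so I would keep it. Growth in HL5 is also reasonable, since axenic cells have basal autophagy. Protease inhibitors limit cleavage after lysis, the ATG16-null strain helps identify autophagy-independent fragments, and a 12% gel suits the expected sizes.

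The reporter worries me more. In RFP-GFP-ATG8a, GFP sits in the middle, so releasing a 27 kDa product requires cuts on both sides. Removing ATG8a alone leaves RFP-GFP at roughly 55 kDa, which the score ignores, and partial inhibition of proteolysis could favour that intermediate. But does that fragment have to be processed any further? RFP and GFP are both compact, protease-resistant barrels. Unless their linker is readily cut, the joined pair could be the product that accumulates under ammonium chloride, with no detectable free GFP. It would then be the band to measure, and your antibody already detects it.

The planned controls would not warn you while only 27 kDa is scored. Full-length reporter proves expression, actin proves loading, and the ATG16-null strain is expected to score near zero anyway. AX2 and both knockouts would join it in all three experiments, even if they differed greatly higher up the lane. Near-zero scores therefore would not establish low turnover, and starvation could repeat the same blank result.

I would keep the experiment and change the scoring. Image 20–100 kDa on the same blots and calculate background-subtracted RFP-GFP divided by the sum of RFP-GFP and the roughly 70 kDa full-length reporter. Since I cannot be sure how this linker behaves, confirm that the fraction is clearly lower in treated ATG16-null cells than in treated AX2, then use it to compare your knockouts in growing cells.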